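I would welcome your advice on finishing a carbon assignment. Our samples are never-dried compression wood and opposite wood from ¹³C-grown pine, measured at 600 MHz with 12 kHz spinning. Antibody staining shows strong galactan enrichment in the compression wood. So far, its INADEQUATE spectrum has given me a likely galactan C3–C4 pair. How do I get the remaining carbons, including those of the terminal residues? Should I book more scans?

Partial assignments like yours arise because compression-wood galactan is disordered and moves relatively little, even without drying. Its broad resonances merge with cellulose, so INADEQUATE traces only pieces of each residue. More scans will not remove that overlap, and fast recycling to select mobile chains will not rescue it.

Switch to 2D proton-driven spin diffusion with cross polarisation, using a 1 ms ramped contact, a 2 s delay and 30 ms mixing. Each C4 then correlates mainly with its own residue. Acquire and process both woods alike.

Next, slice both spectra at 78.5 ppm for 4-linked galactose C4 and at 69.5 ppm for terminal C4. Subtract k times each opposite-wood slice from its compression-wood partner. Set k by matching the 89 ppm cellulose signal, and accept only positions that survive changing it.

Each difference should contain a whole residue. Your missing backbone carbons should fall near 105 ppm, within 72–76 ppm and near 62 ppm. Avoid converting intensities into amounts, because opposite wood is an imperfect blank.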